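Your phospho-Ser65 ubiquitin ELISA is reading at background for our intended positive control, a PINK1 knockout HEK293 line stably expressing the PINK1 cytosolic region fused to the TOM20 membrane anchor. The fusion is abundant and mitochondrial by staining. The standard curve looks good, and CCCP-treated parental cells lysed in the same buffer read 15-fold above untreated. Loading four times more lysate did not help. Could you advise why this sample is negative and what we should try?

The fusion is most likely inactive or only weakly active, since your controls show that the ELISA and buffer work. PINK1 anchored to the outer membrane can be abundant yet give no detectable phospho-ubiquitin, even after depolarization, probably because it bypasses delivery through the TOM complex. This may not hold for every anchor or cell line, so test yours.

- Check the construct's sequence. It should retain residues 111–581, because both extensions flanking the kinase domain are needed. Restore them if missing, though that alone may not suffice.
- Compare fusion and parental cells with and without 10 µM CCCP for three hours, ideally also by phospho-ubiquitin blot. Co-expressing Parkin can reveal weak activity.
- If the fusion stays negative, express full-length PINK1 in the knockout and treat with CCCP. PINK1(111–581) with an HSP60 presequence also enters TOM and should respond.

Meanwhile, use single-use aliquots of your CCCP-treated parental lysate as the positive control, with CCCP-treated knockout lysate as the negative.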